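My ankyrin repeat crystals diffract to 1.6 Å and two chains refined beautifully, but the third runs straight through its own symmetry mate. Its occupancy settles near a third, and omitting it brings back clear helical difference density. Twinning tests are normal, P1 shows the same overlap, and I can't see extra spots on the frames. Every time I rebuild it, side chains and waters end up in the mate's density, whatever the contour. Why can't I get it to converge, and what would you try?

Most likely the chain is statistically disordered, taking different orientations in different cells. The map superimposes them, so no contour will separate them. Your checks make twinning or wrong symmetry unlikely.

I'd rebuild in a temporary tripled cell, where they don't overlap:

- Remove nearby waters and turn off automatic picking. Fit your best chain as a rigid body, comparing placements shifted by one repeat, since ankyrins can fit out of register.
- Triple an axis along which sites can hold one orientation, the other and a vacancy, checking that your space group reproduces that packing. For a, use REINDEX with (3h, k, l).
- Copy the good chains by one and two original translations. Include the third once, clear of its mates, with everything at full occupancy.
- Extend your free flags to all reflections, including unmeasured ones. REFMAC5 then fills those with calculated values, separating the densities.
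- Build side chains and waters. Each round, regenerate the translated copies and refine with NCS restraints and isotropic B factors.
- Collapse to the true cell, deleting duplicates, with the third chain and its solvent at 0.33. Refine once against the original data, without repulsion from the mate (custom_nonbonded_symmetry_exclusions in Phenix). Deposit that, describing the disorder.

Two thirds of the supercell map terms come from your model, so it flatters the fit. Difference peaks still repeat with the original cell, so assign them by chemistry and contacts. Validate geometry and rotamers every round. The gain isn't guaranteed, so judge by Rfree and difference density after collapsing.

If it won't settle, keep a tightly restrained copy with unsupported ends trimmed. Your two good chains can carry the conclusions.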